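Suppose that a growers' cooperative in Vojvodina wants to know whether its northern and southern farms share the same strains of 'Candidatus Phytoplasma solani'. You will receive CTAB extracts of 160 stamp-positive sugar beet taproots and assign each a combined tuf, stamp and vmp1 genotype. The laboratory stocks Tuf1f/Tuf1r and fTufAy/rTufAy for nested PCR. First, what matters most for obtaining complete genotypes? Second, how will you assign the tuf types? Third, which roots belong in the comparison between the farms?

**What matters most for complete genotypes?**

Rerun every weak or negative tuf sample in a semi-nested PCR, with fusAF1/tufBR1 in the first round and fusAF2/tufBR1 in the second. Order these primers before starting. In sugar beet taproots from the Pannonian Plain, the stocked nested assay leaves nearly half of infected samples with a very faint band or none. Most of those extracts amplify for vmp1, so they should not be dismissed as uninfected or unusable. The reason for the failure is unresolved, but the rerun recovers about nine in ten. For 160 roots, that means planning on roughly 150 tuf types instead of roughly 90. Clear bands from the standard assay can go straight to typing.

**How are the types assigned?**

Digest each product, from either system, with HpaII in one reaction and TaiI in another. Resolve the fragments on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references. The last reference is essential, because tuf-d, which occurs with the STOL stamp genotype, can make up about three quarters of typed sugar beets. These digests cannot separate tuf-b1 from tuf-b2. To identify tuf-b2, sequence the tuf-b samples whose stamp genotype falls in the tuf-a cluster. Trim any fusAF2/tufBR1 sequences to the fTufAy/rTufAy region before aligning them.

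**Which roots enter the comparison?**

All of the stamp-positive roots stay in the dataset. Stopping after the standard assay would leave the cooperative with complete genotypes for little more than half of them, and a strain could seem absent from one group of farms simply because its roots went untyped. Even after the rerun, expect a few percent to fail both tuf systems and vmp1. List those as partial genotypes, and reconfirm any new stamp sequence that has no second locus to support it. Then compare north and south using the pooled standard and rescued results.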